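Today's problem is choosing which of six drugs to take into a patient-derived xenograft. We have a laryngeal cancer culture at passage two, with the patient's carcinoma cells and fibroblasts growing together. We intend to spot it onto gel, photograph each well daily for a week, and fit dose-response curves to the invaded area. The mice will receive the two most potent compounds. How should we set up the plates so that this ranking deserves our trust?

Your ranking depends on the gel surviving. You may want collagen I to encourage invasion, but crowded fibroblasts contract it, often wrecking the gel around day five. That shrinkage enters your curves as apparent drug effect. So spot onto pure Matrigel at 4 mg/mL. Since ordinary serum medium gives little invasion there, feed with equal volumes of complete Endothelial Cell Growth Medium 2 and medium conditioned by cancer-associated fibroblasts. Experience with this recipe is limited, so check that untreated gels last the week before you fit any curve.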